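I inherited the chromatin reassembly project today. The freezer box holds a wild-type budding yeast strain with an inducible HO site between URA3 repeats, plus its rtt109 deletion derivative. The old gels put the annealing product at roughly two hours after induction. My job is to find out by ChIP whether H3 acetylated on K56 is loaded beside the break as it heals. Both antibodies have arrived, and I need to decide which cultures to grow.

ChIP only sees the acetylation that has been deposited and not yet taken off. At a repaired break, sirtuins apparently take it off fast enough to hold H3K56ac per H3 near baseline. If I simply induce and harvest, I could get a flat line whether or not marked histones were loaded. I am tempted to trust the checkpoint to suppress Hst3 for me, but that is not dependable with one break that heals.

So I need two wild-type cultures, one plain and one with 25 mM nicotinamide to inhibit the sirtuins. I will add it at induction, ahead of any reassembly, and leave it in.

Timing is my next concern. The rise does not last even under inhibition, possibly because histones exchange. I will collect uncut cells, then try harvesting every twenty minutes around the two-hour mark. I cannot assume the old gels apply to treated cells, so both cultures get cutting and repair assays. Both also get Rad53 phosphorylation blots, in case the drug changes the checkpoint.

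Each chromatin prep will supply an input, an H3K56ac IP and an H3 IP. I need primers about 0.6 kb from the cut and at a locus that stays intact. I will work out R = (H3K56ac IP/input)/(H3 IP/input), scale it to the uncut value, and draw the loci separately so that I can see any genome-wide drift.

I will believe in local loading if R climbs and falls at the break with nicotinamide, with nothing similar in the plain culture or at the intact locus. Whether nucleosomes came back is a question for the total H3 curve. If everything is flat, I will blot bulk H3K56ac to test the drug, use the deletion strain to test the antibody, and ask whether transcription is raising my baseline.

The supporting evidence is slim, so I must find the peak myself. Hst3 and Hst4 remain only likely culprits, and I cannot claim a removal rate.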